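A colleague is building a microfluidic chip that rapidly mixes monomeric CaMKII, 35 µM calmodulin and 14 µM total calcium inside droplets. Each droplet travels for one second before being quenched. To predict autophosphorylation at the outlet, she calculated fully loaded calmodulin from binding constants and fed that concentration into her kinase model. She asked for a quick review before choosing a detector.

Her prediction could be around a hundredfold too high because it assumes equilibrium loading. With so little calcium and time, calmodulin's two lobes are probably rarely full together. Ignoring kinase binding by partly loaded calmodulin errs downward, but only severalfold, so the mistakes do not cancel. She should integrate rate equations for zero, one or two ions per lobe, both free and kinase-bound, conserving each droplet's calcium, and read phosphorylation at one second. These factors rest on simulation, so she should assay some collected droplets before buying the detector.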